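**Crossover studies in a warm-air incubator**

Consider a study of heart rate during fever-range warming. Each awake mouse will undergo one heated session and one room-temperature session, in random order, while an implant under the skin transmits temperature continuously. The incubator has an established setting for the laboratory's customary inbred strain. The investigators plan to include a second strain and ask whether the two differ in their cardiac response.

Using each mouse as its own control accounts for baseline differences, but it does not equalise the heating. The incubator regulates air, and the body temperature that results depends on the animal. Among ten-week-old males, C58/J mice reach 39.5 °C under the skin at a setting of 33.5 °C, whereas C57BL/6J mice require 38.5 °C. That higher setting can push C58/J above 40 °C, although they are the cooler animals at rest. Other strains and incubators need their own measurements.

Before the crossover begins, establish a removal threshold with a veterinarian. Place two or three mice of the unfamiliar strain beside the customary strain, about 5 °C below the established setting, and watch the traces. Turn up the heat only when the new animals have levelled off beneath the target. If they run hotter than their companions, a lower setting of their own is the first remedy to try.

Record air and body temperature for both strains, and accept a setting for the crossover only when it keeps each mouse in range throughout a full-length session.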